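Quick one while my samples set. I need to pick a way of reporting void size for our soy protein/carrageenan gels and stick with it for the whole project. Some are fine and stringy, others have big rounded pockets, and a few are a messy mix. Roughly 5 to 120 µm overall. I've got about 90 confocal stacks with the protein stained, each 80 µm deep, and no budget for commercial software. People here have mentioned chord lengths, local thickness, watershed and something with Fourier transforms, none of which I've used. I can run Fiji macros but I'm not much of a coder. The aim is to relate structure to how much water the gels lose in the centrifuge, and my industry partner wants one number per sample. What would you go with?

I'd use local thickness, which is free in Fiji, and report the area-weighted mean void diameter. It assigns each void pixel the diameter of the largest circle that contains it and fits in the gap, so it handles strands, pockets and mixtures alike. It also emphasises the large voids that tend to release water first.

Work in 2D, because your 80 µm stacks cannot contain a 120 µm pocket.

- Extract five evenly spaced slices from the same well-lit depth range in each stack, ideally with fields at least 500 µm wide.
- Apply a median filter of radius 1 to 2 pixels and an Otsu threshold, making the voids white. Remove isolated specks inside them, since even a tiny one counts as a wall and makes a pocket read too small. Check neighbouring slices when choosing the size cutoff, as real strands also look like specks in cross-section.
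- Run Local Thickness on each slice separately, average over void pixels only, and check whether the output is in pixels or µm.
- Average by gel, treating separately made gels as your replicates.

Try it on your finest, coarsest and messiest samples, then fix the settings and batch it with the macro recorder. Save void fraction too (before speck removal), as it may help explain water loss, and remember that unstained carrageenan counts as void.

Mean chord length is the best fallback if your fields cut off many pockets. Watershed splits stringy networks arbitrarily, and Fourier methods work best with one regular spacing.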